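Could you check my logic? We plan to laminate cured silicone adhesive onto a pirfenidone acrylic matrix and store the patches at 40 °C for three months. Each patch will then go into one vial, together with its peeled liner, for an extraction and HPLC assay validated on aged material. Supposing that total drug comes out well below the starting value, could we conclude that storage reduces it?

You will be pulling on layers joined only by pressure. Loosely held material can vanish during handling, much as poured liquid nitrogen knocks a feeding aphid off a leaf before anyone can examine it. Here silicone might leave with the liner, carrying some drug and imitating a storage loss. But that requires something to be discarded, and your vial receives both pieces. Separation cannot change their sum.

For patches that must peel cleanly from skin, silicone should be cured directly on the dried acrylic, since a laminated layer can stay behind. Your question needs no such change. Run the assay as planned, and read a fall beyond sampling and assay variation as real loss during storage.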